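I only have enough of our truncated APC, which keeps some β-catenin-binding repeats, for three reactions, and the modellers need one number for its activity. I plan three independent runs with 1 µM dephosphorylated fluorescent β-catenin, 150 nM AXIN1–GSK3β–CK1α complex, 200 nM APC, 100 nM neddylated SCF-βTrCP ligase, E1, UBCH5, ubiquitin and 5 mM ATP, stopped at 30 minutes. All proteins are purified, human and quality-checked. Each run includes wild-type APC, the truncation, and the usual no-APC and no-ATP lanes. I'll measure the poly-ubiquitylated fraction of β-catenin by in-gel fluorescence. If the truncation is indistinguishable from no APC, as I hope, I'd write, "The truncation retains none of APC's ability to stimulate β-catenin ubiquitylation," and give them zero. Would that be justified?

The no-ATP lane defines background, and wild-type APC shows whether stimulation is detectable. Quality checks make a dead preparation less likely. But could an active truncation still look like no APC?

AXIN1 binds β-catenin and both kinases itself, so I expect ubiquitylation without APC. Processing all the substrate takes only about seven turnovers per AXIN1 complex and ten per ligase. Thirty minutes could allow that, letting different rates reach the same endpoint. Wild type sitting clearly above no APC would argue against a shared ceiling, but I'd only learn that after spending the truncation.

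Even then, what activity would I expect the truncation to keep? Its repeats could help capture β-catenin, which matters most when substrate is scarce. At 1 µM, AXIN1 may already be substantially loaded without help. Wild type could still stimulate through regions the truncation lacks, including its AXIN-binding motifs. My controls could therefore look perfect while the conditions conceal the very function most likely to survive. Three replicates would repeat that blind spot.

Also, a nonsignificant difference from three runs could be compatible with considerable activity, whereas a modeller's zero removes it at every concentration. So neither "retains none" nor zero would be justified.

Before touching the truncation, I'll run wild-type and no-APC time courses at lower β-catenin, as near the modelled concentration as fluorescence allows, and choose a time when both are still rising roughly linearly. Then I'll spend my three reactions there. The modellers will get the truncation's rate increase over no APC as a fraction of wild type's increase, with its confidence interval and the assay concentrations. If that interval includes zero, I'll write "no stimulation detected under these conditions" and state the upper bound.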